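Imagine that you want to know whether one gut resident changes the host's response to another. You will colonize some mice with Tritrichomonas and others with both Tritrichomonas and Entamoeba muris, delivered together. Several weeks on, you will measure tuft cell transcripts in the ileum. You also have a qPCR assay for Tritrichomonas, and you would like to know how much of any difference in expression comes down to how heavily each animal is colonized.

Your biggest decision is what goes into the extraction tube. Droppings are convenient, but look at what happens in C57BL/6J mice by week four. The co-infected animals carry less Tritrichomonas in the cecum and express less Pou2f3 and Sucnr1, yet their fecal copies are no lower. The transcripts go with the cecum. Perhaps droppings miss protists that live in mucus, or perhaps they just give a noisier reading.

So quantify 18S copies in cecal contents, and draw one point per mouse, with burden along the bottom and expression up the side. Draw it again with fecal copies. Then fit cecal burden, group and sex, and look for a gap between groups at similar burdens.

Could you measure cecal succinate instead? No, it follows burden only weakly. Ileal contents? In naturally colonized mice they often won't amplify.

The best bet is that the amoeba weakens the response chiefly by thinning out Tritrichomonas, although it might also alter succinate delivery or partly restrain tuft cells. Before you credit it with anything extra, measure the cecal load.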